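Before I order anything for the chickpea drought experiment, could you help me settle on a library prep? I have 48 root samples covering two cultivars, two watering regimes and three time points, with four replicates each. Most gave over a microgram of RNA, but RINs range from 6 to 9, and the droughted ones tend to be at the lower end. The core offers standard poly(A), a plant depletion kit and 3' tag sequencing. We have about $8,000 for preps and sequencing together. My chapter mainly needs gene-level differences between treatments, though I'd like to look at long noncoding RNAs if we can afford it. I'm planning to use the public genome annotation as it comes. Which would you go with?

I'd use 3' tag sequencing for all 48, at 5 to 8 million reads each. It should fit comfortably within your $167 per sample and tolerates uneven RNA quality, whereas standard poly(A) could make degradation look like a drought response.

Don't use the annotation unchecked, though. Chickpea models can lack 3' UTRs, where these reads land. Choose NCBI RefSeq and extend gene ends about 500 bases, stopping short of neighbours. Balance prep batches across groups, too.

Tags will miss many long noncoding RNAs, so spend any remainder on four depleted libraries, pooled by cultivar and watering regime, at 50 million pairs each, then test candidates by qPCR.

Depletion throughout is better if the core can include 30 million pairs each within budget, but that's unlikely.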